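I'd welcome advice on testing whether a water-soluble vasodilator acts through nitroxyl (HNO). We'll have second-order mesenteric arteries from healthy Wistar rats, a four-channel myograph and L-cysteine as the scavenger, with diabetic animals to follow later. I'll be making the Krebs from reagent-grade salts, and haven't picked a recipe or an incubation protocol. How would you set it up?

Start from the fact that you'll identify a fleeting molecule by trying to remove it. Such tests can go blind if impurities in the medium first change it into something that has the same effect but resists removal. Ordinary salts bring traces of copper, which probably oxidises HNO to nitric oxide. Relaxation would then persist through cysteine, and you'd wrongly dismiss HNO.

The recipe therefore matters. In healthy rat mesenteric arteries without a chelator, even 3 mM cysteine given minutes before can miss the known donor Angeli's salt, making unchanged curves uninterpretable. With EDTA, inhibition returns.

Keep about 26 µM EDTA in your Krebs throughout. Give two channels to your compound and two to Angeli's salt, and add 3 mM cysteine to one of each pair five minutes before a full curve. Keep that layout for the diabetic animals, because neither group validates the other.

Look for either lower potency or a lower maximum. Seeing this with both agents supports HNO, though it isn't proof. Seeing it with Angeli's salt alone argues against extracellular HNO. If neither changes, the assay has failed, so check whether your EDTA suffices.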